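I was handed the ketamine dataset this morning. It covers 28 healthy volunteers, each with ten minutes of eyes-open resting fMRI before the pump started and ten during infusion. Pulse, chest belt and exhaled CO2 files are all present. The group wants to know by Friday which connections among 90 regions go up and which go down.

My first thought is to regress out the recordings and correlate. But ketamine speeds the heart, and any extra structured artefact left behind will pass for coupling. I could get mostly increases that way, yet mostly decreases after removing noise with spatial independent component analysis (ICA). I need to see both.

I'll decompose each run and check FIX's labels in both conditions. My main model will jointly remove noise components, 24 motion terms, cardiac and respiratory phases, heart rate, respiratory volume and end-tidal CO2, with everything high-passed at 0.01 Hz. The comparisons will keep motion and use just physiology, just tissue signals or just ICA.

Could simply having more regressors flip the sign? I'll scramble the Fourier phases of the ICA and physiological regressors until each has |r| < 0.1 with its source, then append them to the tissue model. Continued increases would argue against that explanation.

Then I'll test atanh(r_drug) − atanh(r_baseline) with false discovery rate correction, tabulate overlap and check dual regression. Friday's report will lead with ICA but show everything, because I have no ground truth and might be removing neural signal.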